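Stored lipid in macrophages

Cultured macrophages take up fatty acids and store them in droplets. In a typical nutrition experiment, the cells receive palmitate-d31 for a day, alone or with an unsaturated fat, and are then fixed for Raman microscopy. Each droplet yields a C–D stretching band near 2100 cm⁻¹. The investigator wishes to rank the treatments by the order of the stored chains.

Compare the droplets with dried phospholipid mixtures spanning DOPC/DPPC-d62 ratios of 0–8. Palmitate-loaded droplets can give a narrow, low-wavenumber band resembling almost pure DPPC-d62. Mixtures of palmitic acid-d31 and oleic acid, although the natural choice, fail to reproduce this ordered band. Fit each spectrum to the interpolated phospholipid series, allowing for background and baseline, and report the best ratio as an index in which lower means more ordered. Because the evidence comes from HeLa cells, first confirm the match by overlaying macrophage spectra, and flag droplets beyond the series.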